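Molecules that coincide in size tend to be recorded as one species, usually the one being sought. In gene-edited malaria parasites, the editing enzyme Cas9 can carry the same antibody tag as the target protein. A band that is probably a Cas9 fragment can then pass for a similarly sized target, even though the unedited control is blank.

In transcription assays, omitting a nucleotide should halt the polymerase, so that RNA length reveals where it began. If the halt leaks, RNA from a later start can grow to the length predicted for an earlier one. Both cases need evidence of identity beyond size.

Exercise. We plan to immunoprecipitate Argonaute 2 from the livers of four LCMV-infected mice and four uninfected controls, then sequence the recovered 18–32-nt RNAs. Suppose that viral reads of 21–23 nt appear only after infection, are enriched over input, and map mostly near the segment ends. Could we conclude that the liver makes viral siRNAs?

Solution. The assignment rests on a size class, which pools all recovered molecules of that size. Uninfected mice, like unedited parasites, lack both the target and its potential mimic. The count could thus exaggerate siRNA production or suggest it where none occurs.

LCMV produces abundant terminal RNAs with a non-templated 5′ G, apparently largely without Dicer. Most are 20 nt long, but relatives reach the counting window. They survive column purification of silencing complexes, so suspect them in a liver immunoprecipitate too. So far, we could claim only siRNA-sized reads.

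As with the transcripts, examine the first nucleotide, although here no label is needed. Use local alignment, accept up to three soft-clipped bases, and restore these to the read length. Count terminal reads with the added G separately. Do not mask the termini, which also hold likely siRNAs. Before claiming Dicer products, look among the unflagged reads for a peak near 22 nt on both strands, ideally lost in Dicer-deficient material.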